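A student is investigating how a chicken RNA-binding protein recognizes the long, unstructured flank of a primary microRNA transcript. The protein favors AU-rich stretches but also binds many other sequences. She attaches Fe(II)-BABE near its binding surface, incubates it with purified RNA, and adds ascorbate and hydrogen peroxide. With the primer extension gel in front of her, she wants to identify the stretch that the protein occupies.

How do the bands arise?

The tethered iron generates short-lived hydroxyl radicals that break nearby RNA, and reverse transcriptase stops at the breaks. Any bound conjugate can cut, so on a bare flank the many weak binding sites add background around the preferred contact.

What should she change to see that contact more clearly?

She should try binding in 9% splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate. For 0.1 µM RNA, she should use 0.9 and 1.2 µM conjugate, roughly a tenfold excess. Although extract absorbs some radicals, its proteins probably crowd the conjugate off weak sites, so the net result can be a cleaner pattern. Reticulocyte lysate is unsuitable because it contains catalase that removes the peroxide.

How will she know whether it helped?

She must test it, since the evidence covers only one protein on a pre-mRNA. She should vary the conjugate dose with and without extract, normalize to constant background bands, and divide by corresponding mock-conjugated cysteine-free controls. The better condition gives higher ratios that hold up on repetition.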